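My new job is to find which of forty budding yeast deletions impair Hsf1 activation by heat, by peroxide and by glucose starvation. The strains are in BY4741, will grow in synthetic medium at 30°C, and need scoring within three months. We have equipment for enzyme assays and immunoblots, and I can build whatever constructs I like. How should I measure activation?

There are three inputs here and one regulator, whose activity I can only see indirectly. It's tempting to prove a readout on the easiest input and use it throughout. But success with one stimulus needn't transfer, possibly because each stimulus takes its own pathway and favours its own promoters. And where wild type gives no signal, a mutant has nothing to lose.

Heat would approve any of the obvious constructs. Yet synthetic HSE-lacZ can report peroxide well and starvation poorly, whereas Hsp26-GFP and Btn2-GFP can report starvation and hardly notice peroxide. Either type alone could cost me one arm of the project, and making one confirm the other could cost me two. Not every lab sees this split, so my own pilot has to decide.

I'll put both types into each background, with HSP26 and BTN2 tagged at their own loci in separate strains. Before scoring mutants, I'll test all three in wild type at OD600 0.2-0.8, using 42°C for 20 minutes, a peroxide series reaching the millimolar range, and 0.05% against 2% glucose for several hours. Starvation induction will probably be slight, so mocks need the same medium change.

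Then I'll score each stress with whichever reporters respond to it reproducibly, without requiring the others to agree. Whenever a deletion loses a response, I'll use a second stress to check that the reporter still works in that strain.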